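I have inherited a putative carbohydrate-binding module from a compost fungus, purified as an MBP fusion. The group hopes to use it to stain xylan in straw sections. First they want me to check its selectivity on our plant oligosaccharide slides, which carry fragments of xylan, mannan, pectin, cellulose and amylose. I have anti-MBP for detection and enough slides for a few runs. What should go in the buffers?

The amylose fragments will catch the tag, making a selective module look promiscuous. My instinct is 10 mM maltose, about 10,000 times its Kd. But saturation in solution doesn't guarantee blank spots. Printed maltotriose and longer chains bind MBP more tightly, probably helped by avidity, and could stay lit.

I'll use maltotriose instead. Competition scales as 1 + [competitor]/Kd, so its Kd of 0.16 µM, against 1 µM for maltose, buys me about sixfold.

That means preincubating for 15 minutes with 10 mM maltotriose in PBS with 0.1% BSA, and keeping it there for binding and detection. Every wash gets 1 mM, two with 0.01% Tween-20 and one without.

The wash level isn't well established, so I need equimolar MBP alone, with and without competitor, and an antibody that sees ligand-bound MBP. I'll count only glycans positive in every replicate and blank in the blocked control.

I still won't be able to promise that the module ignores starch, since maltotriose might inhibit it too. That claim needs a different tag.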